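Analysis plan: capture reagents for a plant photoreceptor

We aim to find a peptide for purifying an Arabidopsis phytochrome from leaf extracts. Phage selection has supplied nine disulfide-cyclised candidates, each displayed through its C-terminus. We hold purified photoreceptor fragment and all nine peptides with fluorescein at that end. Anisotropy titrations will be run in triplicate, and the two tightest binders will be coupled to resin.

The usual analysis would rank these conjugates directly, assuming that an end which tolerated phage will tolerate fluorescein. That assumption can fail: the chemically different dye may make a nanomolar binder appear micromolar, with excellent replicates. Evidence on how often this happens is lacking, so we will check all nine.

Our primary outcome will be the affinity of each unlabelled peptide. No candidate will be excluded without it.

We will first obtain each conjugate's Kd at about 1 nM peptide using the quadratic binding equation. We will then add enough fragment to bind 50–80% of that conjugate and titrate in its unlabelled counterpart. Fits will use the full competitive equilibrium, including depletion and the conjugate's own Kd. Candidates whose values bunch near the fragment concentration, or whose conjugates bind too poorly to use, will go to surface plasmon resonance.

Where labelling shifts affinity more than a few-fold, we will test an N-terminal dye before adopting a tracer. Both finalists will be remeasured with the resin linker attached.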